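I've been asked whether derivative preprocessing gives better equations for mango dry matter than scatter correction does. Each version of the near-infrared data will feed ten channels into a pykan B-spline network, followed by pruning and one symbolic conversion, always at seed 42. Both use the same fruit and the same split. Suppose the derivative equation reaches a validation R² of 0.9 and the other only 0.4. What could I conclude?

An easier validation set can't explain it, as both versions face the same fruit.

Still, I'd be comparing two outputs without knowing how much either varies when nothing is changed. In a calculation full of either-or decisions, that variation needn't be small, because a negligible numerical nudge can send it down another branch.

My branches are the functions chosen to replace the splines. Probably through this sensitivity, pykan can produce a gap that large between identical runs whose networks score alike to six decimals. I might blame scatter correction for what was just a bad copy of a good model.

I could conclude only that one particular equation beats another, since sharing a seed doesn't hold conversion constant. First I'll compare the networks' own scores. Then I'll calculate fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))², with e and n the equation's and network's validation predictions. A good network with low fidelity points to conversion. For each preprocessing method I'll run about ten seeds and repeat at least three, including the worst and the one I'd report, about six times, saving every equation. I'll credit the derivative only if its advantage stands out from both the within-seed and between-seed spread.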